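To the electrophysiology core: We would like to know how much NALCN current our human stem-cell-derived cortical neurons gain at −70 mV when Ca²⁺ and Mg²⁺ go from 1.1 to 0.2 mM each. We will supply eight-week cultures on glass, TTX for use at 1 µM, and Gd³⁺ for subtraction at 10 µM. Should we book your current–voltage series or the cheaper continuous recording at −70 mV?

Reply: Your number will rest on a single inhibitor, and an inhibitor that also touches a competing process folds that process into the answer. DNA researchers face this with mirin. It protects reversed replication forks from degradation, but possibly also encourages their formation, so the forks it restores are an unreliable count of those destroyed.

Your error would run the other way. In cultured neocortical neurons, lowering divalents seems to recruit an outward current that Gd³⁺ also removes, cancelling much of NALCN's inward signal at rest. We can only suspect this in your cells, but it could make you dismiss a substantial response.

Please book the series. We will apply 50 ms steps from −100 to −50 mV, without leak subtraction, in both solutions with and without Gd³⁺. If the Gd³⁺-sensitive gain is linear and extrapolates to zero near 0 mV, the cheaper recording will do in future. A much more negative reversal would indicate contamination. We would then check that apparent conductance plateaus near −100 mV and multiply the gain there by 0.7, the ratio of driving forces.

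Quote that estimate beside the measured net current at rest. Please don't present it as a maximum, since hyperpolarization can reduce NALCN conductance in cell lines, and the scaling would then fall short.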